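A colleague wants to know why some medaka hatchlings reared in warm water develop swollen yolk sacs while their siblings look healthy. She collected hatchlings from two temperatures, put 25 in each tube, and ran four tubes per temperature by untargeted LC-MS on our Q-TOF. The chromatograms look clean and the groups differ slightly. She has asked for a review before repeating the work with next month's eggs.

Score each hatchling and freeze it in its own tube. The present tubes average swollen and healthy animals, so the slight difference could be a large change in a few fish or a small change in all of them. The extra tissue may also have bought nothing. On a sensitive Q-TOF, one zebrafish larva can yield as many quality-filtered features as ten.

Results vary between labs, and medaka need their own check. Extract one, two and ten hatchlings per tube by freeze-drying, bead-milling in 500 µL of 80% isopropanol and centrifuging. Compare feature counts after filtering against blanks, a dilution series and repeated reference injections. Look at the identity and precision of important metabolites too, since equal counts guarantee neither.

Unless single fish clearly lose something needed, analyze 8–12 per temperature, including both appearances. Combine spare controls only to make the technical reference, diluted to one hatchling equivalent. Then label a principal component plot by yolk sac score. This can reveal changes that accompany swelling, although it cannot establish that they cause it.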